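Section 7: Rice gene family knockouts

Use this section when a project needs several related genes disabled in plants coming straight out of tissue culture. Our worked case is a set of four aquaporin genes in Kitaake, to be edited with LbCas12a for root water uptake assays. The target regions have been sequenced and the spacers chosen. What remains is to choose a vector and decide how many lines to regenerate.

1. Build a hammerhead-crRNA-HDV module for each target. Although Cas12a can process a compact array, such arrays tend to give only a minority of complete knockouts, even when strongly expressed with terminal ribozymes.
2. Chain the modules by Golden Gate behind their own maize ubiquitin promoter, and drive the nuclease from another strong Pol II promoter. Steps 1 and 2 matter most, because together they can give almost complete biallelic editing and neither suffices alone.
3. Check the vector against any alternative with matching spacers and 30 or more independent lines each. Findings elsewhere are mixed, the supporting evidence covers few guide sets at 32 °C, and a handful of plants reveals only gross failure.
4. Classify each locus as wild type, monoallelic, biallelic or chimeric, and confirm digests by amplicon sequencing. An edited plant may still have a working allele.
5. Calculate f, the share of lines biallelic throughout, and regenerate at least ln(0.05)/ln(1-f) lines in later runs. This gives a 95% chance of recovering one, and requires five lines when f is 0.5.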